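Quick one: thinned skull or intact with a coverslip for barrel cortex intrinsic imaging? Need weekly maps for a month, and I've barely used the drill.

Go with intact skull and a coverslip, assuming these are mice. Intrinsic signals come through the bone well enough to map single barrels, and the preparation should last the month without any drilling. Thinned bone tends to regrow over those weeks, and a beginner can easily overheat or puncture it.

Under isoflurane with your usual analgesia, expose the skull around 1.5 mm posterior and 3.3 mm lateral to bregma. Remove all the periosteum, stop any bleeding and seal the skin edges with tissue adhesive. Apply a thin layer of clear Metabond, then lower a 5 mm coverslip edge first while the cement is still runny, so air escapes. Seat it parallel to the sloping bone and cement a head bar on the opposite side. Practice on a couple of cadavers first, since bubbles are permanent. If you keep getting them, try NOA61 optical adhesive under the glass instead, which lets you clear bubbles before curing it with UV. Results vary between labs, so check that your first window stays clear.

Allow about a week for recovery. Take a green vessel image for alignment, then focus 300 to 400 µm below the surface vessels and image at about 630 nm. Start with 30 to 40 trials of single whisker deflection at 10 Hz for 4 seconds, about 20 seconds apart. Keep the mouse at 37 °C and isoflurane near 0.75 to 1%. If a map is weak, check anesthetic depth before blaming the window.

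Thinning is better if you need sharper barrel borders or have old mice with opaque skulls. In that case, glue a coverslip over the thinned bone to slow regrowth. Rats generally do need thinning.

Between sessions, cover the glass with Kwik-Cast and check that cage mates aren't barbering your target whisker.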